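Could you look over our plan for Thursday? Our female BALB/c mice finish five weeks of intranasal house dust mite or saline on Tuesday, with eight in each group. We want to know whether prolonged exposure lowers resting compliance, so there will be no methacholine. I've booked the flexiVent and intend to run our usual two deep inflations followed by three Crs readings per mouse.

Crs comes from small oscillations applied to lungs already holding air. Expect it to fall only about 3%, and partial-loop compliance about 6%, even when full-range compliance is down 35%. Unchanged Crs therefore cannot establish normality.

After your readings, add a terminal maneuver under deep anesthesia. Degas with five minutes of pure oxygen ventilation followed by five of occlusion. Ramp gradually to 40 cmH₂O, then down to −10. Calculate C = ΔV/ΔP across 3–7 cmH₂O on the way down, and make that Thursday's primary outcome.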